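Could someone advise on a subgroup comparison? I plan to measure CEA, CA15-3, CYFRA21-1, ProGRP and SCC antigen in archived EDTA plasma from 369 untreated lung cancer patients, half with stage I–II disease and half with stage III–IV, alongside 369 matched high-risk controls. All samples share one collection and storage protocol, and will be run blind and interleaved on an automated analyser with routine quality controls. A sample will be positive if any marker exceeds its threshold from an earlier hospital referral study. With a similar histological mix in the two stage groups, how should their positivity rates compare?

These markers broadly rise with tumour burden, so the question is whether anything else could erase or reverse a stage difference.

The borrowed thresholds may reflect another analyser, serum instead of EDTA plasma, or fresher samples. Any resulting shift applies to both stage groups, but it would not cancel exactly, since they have different proportions of values near each cutoff. It could therefore alter both rates and the size of the gap. Erasing the gap, however, would require thresholds so misplaced that nearly everyone, or almost no one, tested positive. Ordinary assay differences are far too small for that, and the controls would expose excessive positivity.

Smoking, renal impairment and benign lung disease can also raise markers, and an any-of-five rule accumulates these false positives. This adds background to both groups and modestly narrows the gap. Shared handling, interleaved runs and similar histology remove the main remaining sources of imbalance.

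Positivity should be clearly higher in stage III–IV than in stage I–II, plausibly by roughly 20–40 percentage points, which about 185 patients per group can readily resolve. The comparison is sound as planned. Each rate should be reported beside the control rate, with early-stage sensitivity expected to fall below the pooled figure.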